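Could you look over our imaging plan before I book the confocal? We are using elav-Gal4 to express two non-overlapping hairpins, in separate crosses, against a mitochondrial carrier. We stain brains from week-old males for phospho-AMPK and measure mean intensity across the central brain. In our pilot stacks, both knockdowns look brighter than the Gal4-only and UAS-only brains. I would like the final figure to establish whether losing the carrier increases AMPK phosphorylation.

Hold the booking until you have brains expressing a hairpin that targets nothing in the fly. Your bright samples differ from your dim ones in two ways: they have less carrier, and they are making a hairpin. The latter alone can roughly double or triple head phospho-AMPK. Agreement between your two lines argues against sequence-specific off-targets, but both could share this response.

Here is the plan I would follow.

1. Cross elav-Gal4 to a luciferase hairpin with the same background, vector, hairpin type and landing site, as far as stocks allow. This is your main reference. An empty landing site makes no hairpin and cannot replace it.
2. Drive two or three more hairpins against genes with no expected AMPK connection, to see how much lines differ. Retain the Gal4-only and UAS-only groups.
3. Raise all the crosses together. Include every genotype in each staining batch, and image with fixed, unsaturated settings. Measure total AMPK and a reference stain as well, and normalize all groups alike.
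4. Divide the luciferase group's signal by the Gal4-only signal to estimate the response to hairpin expression.
5. Divide each carrier knockdown by the luciferase group. Test these contrasts directly and show their confidence intervals in the figure.
6. If both clearly exceed the range of control hairpins, confirm with neuronal CRISPR or an RNAi-resistant rescue. For rescue, keep the hairpin expressed and match UAS copy number. If they fall inside that range, the images neither support nor exclude a role for the carrier.

The artifact is known only from limited blotting work on male heads, and its mechanism is unsettled. A microscope reads the same phosphorylation, but the fold change may differ. Step 4 will tell you its size in your preparation.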